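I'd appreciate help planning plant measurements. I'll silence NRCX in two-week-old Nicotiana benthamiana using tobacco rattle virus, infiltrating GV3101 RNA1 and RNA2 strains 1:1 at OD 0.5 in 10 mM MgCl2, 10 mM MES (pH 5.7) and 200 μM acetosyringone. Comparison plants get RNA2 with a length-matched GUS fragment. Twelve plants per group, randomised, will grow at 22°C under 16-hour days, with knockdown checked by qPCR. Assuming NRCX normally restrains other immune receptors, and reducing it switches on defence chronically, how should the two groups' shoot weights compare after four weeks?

Chronic defence signalling suppresses leaf expansion and stem growth and diverts resources from biomass. Silencing should become established roughly one to two weeks after infiltration, so plants treated at two weeks old will do much of their growing with reduced NRCX.

Tobacco rattle virus and agroinfiltration can themselves reduce growth, so the comparison depends on those costs being similar in both groups. Here the bacterial strain, density, buffer, viral backbone and growth conditions are shared. The GUS fragment also matters, because empty RNA2 can cause harsher symptoms than a vector carrying an insert. Some sequence-dependent difference in viral accumulation remains possible, but it would have to be large and consistent to mimic marked stunting, which is unlikely with length-matched inserts.

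The other difference is that the NRCX fragment could silence related transcripts. Reducing the NRC helper receptors that NRCX restrains would tend to weaken the phenotype. This requires stretches of near identity of about 21 nucleotides or more, and erasing the effect would require substantial knockdown of those helpers. Choosing a divergent fragment and checking it against the NRC family makes that unlikely.

After four weeks, the NRCX-silenced plants should have clearly lower shoot weights than the GUS controls and will probably be visibly dwarfed, with the size of the deficit depending on knockdown. Cut all shoots at the same point, at a consistent time after watering, and weigh them immediately, before sampling upper leaves for qPCR. With knockdown confirmed, the deficit can reasonably be attributed to reduced NRCX.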